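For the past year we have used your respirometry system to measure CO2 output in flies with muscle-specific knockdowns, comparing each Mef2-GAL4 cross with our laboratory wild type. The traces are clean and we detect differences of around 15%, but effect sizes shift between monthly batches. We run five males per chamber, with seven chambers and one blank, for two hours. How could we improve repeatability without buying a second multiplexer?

The biggest gain is likely to come from using genetically matched controls within every run, which needs no extra hardware. A separately maintained wild type differs from your crosses in background and rearing history, and either could shift CO2 output by as much as your 15% effect.

1. Change the control. Cross Mef2-GAL4 to the RNAi library's host strain or a control hairpin at the same landing site, keeping the cross direction the same. Confirm hits against a UAS-only control and with a second hairpin.

2. Rear the crosses side by side. Use the same food batch, parental age and density, such as 50 eggs per vial, at a logged 25°C, since GAL4 activity depends on temperature. Test males at five to seven days old, at least 48 hours after CO2 anaesthesia.

3. Balance each run. Keep the blank, alternate four knockdown and three control chambers with the reverse, and randomise positions. Run at the same time of day, avoiding the morning and evening activity peaks.

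4. Reduce variation from movement and size. Discard the first 30 minutes or so, apply a fixed rule for selecting quiet readings, and weigh each group afterwards. Muscle knockdowns may alter activity, so film a run to check. If the air is dry, keep exposure times identical.

5. Check the instrument before each batch. Zero and span the analyser, verify flow, test for leaks and replace spent scrubber. Clean traces do not exclude calibration drift.

6. Replicate across independent crosses. Start with three batches of two runs each, giving 21 chambers per genotype. Analyse log CO2 output per chamber, with mass as a covariate and batch and run as blocking factors.

Before starting, plot last year's absolute values by month. If mainly the wild type moves, the control is your problem. If mainly the knockdowns move, check rearing temperature and knockdown efficiency. If both move together, look at food and calibration. Then retest your key knockdowns against the matched control, as some effects may change.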